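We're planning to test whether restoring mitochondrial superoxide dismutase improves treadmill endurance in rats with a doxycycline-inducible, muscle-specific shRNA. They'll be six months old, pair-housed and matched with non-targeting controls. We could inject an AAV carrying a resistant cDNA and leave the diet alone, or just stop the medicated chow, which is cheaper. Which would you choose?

Consider what else each option alters. Ending induction also ends a chemical exposure, and an exposure harmless to normal animals can handicap those with a related defect. Their recovery then looks specific to the gene even when it isn't.

Because doxycycline impairs mitochondrial protein synthesis, rats with damaged mitochondria might run farther simply for being off it. Your controls wouldn't reveal that, and the enzyme's benefit would be inflated. The idea comes from frataxin mice, with mixed results across labs, so it needs checking in rats.

Choose the vector, with doxycycline unchanged. Pilot a dose giving near-normal muscle expression, then randomize impaired rats, balanced for endurance, to cDNA or empty vector. Add a withdrawal group as your check, and measure muscle enzyme early and late. Running that improves before the enzyme returns would implicate the drug, whereas a gain over empty vector on medicated chow would support true rescue.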